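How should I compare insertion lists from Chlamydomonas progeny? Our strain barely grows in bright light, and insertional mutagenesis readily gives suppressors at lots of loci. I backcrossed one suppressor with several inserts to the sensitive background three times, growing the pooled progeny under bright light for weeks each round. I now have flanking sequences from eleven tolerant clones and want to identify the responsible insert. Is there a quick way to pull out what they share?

Keep inserts found in most clones, starting with nine of eleven, and investigate the clones that lack them. Bright light selects fresh suppressors alongside yours, much as CMS-S maize pollen selects new fertility restorers. One tolerant clone with its own mutation would remove the correct insert from a strict intersection, regardless of coverage.

Verify absences by PCR, then cross those clones to the original suppressor strain. Frequent sensitive progeny indicate a second locus, so your candidate survives. Your exception rate is unknown, so adjust the cutoff as you genotype more clones.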